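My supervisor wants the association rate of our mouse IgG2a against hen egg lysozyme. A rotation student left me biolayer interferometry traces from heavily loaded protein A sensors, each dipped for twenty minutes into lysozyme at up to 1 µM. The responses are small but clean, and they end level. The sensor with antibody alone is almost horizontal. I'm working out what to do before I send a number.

Lysozyme is so light that a little departing IgG could cancel much of its signal. If binding loosens this antibody from protein A, the curves would level prematurely and probably look too fast. My horizontal control can't exclude that, since it contains no complexes.

I'll hold a loaded sensor in 1 µM lysozyme for two hours and see whether its raw trace falls faster than matched buffer and specificity controls. I'll also repeat the series with amine-coupled antibody. If release appears or the formats disagree, I'll work from the covalent data.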